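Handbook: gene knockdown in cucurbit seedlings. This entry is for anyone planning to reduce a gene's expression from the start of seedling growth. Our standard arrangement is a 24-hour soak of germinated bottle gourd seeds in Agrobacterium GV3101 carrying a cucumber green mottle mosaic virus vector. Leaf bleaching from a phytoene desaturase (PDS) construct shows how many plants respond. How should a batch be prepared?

1. Adjust the bacteria to OD600 0.4 in 10 mM MgCl2, 10 mM MES and 100 µM acetosyringone. This setting matters most. About 90% of PDS seedlings bleach at 0.4, whereas 1.0, a normal injection density, gives only about 25%.
2. Add about 40 ml to seeds with 1–4 cm radicles in a 9 cm dish, leaving the radicles partly uncovered.
3. Hold them dark at 20–23°C for 24 hours, then blot and sow. Keep to that time, because the recommended density applies to a one-day soak.
4. Before changing species, vector or duration, test 0.2, 0.4 and 1.0 on about 30 seeds each with PDS, plus an empty-vector control. The optimum may not carry over.
5. Count survivors and bleached plants three weeks after sowing. Divide by seeds treated so that losses count against a density.
6. If every density does badly, check the inoculum and try peeling the seeds. If every one does well, keep 0.4. Otherwise, adopt the one yielding the most bleached plants per seed.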